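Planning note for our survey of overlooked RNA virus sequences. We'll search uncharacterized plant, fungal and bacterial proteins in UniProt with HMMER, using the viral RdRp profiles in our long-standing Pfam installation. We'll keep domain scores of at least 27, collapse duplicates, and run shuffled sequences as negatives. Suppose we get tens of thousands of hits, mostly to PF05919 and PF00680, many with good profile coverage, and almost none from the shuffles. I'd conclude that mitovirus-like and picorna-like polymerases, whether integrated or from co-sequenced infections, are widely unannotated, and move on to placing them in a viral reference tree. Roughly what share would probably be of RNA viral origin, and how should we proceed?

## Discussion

Could chance explain the hits? A score of 27 bits corresponds very roughly to one random match in a million to a hundred million comparisons. Across about a hundred million proteins, that falls far short of tens of thousands. The shuffles agree. But shuffling destroys real motifs, so it says nothing about related nonviral proteins.

Which relatives matter? Reverse transcriptases share the polymerase palm and its catalytic aspartates with RdRps. Plants and fungi carry many retrotransposons, and bacteria carry group II introns and retrons. Many of their proteins are uncharacterized.

How do the pools compare? I would guess there are around a million such proteins. If a few percent pass, they supply the whole result. Real mitovirus insertions do occur in plants. But several hundred proteomes with a handful each give only thousands. Picorna-like sequences should be scarcer, especially among bacterial entries.

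Do the safeguards close that gap? Collapsing duplicates leaves diverged retroelement copies. Good coverage helps, but alignments can extend across a shared fold. An old, broad profile such as PF00680 may discriminate poorly at a flat cutoff, and no competing family gets to claim the sequence. A purely viral tree would then place every impostor somewhere among viruses.

I expect only a minority to be of RNA viral origin, perhaps around a tenth, though that could be off severalfold. The PF05919 hits are more likely to be real. I suspect most PF00680 hits are reverse transcriptases. Before building the tree, rescan all hits against the full current Pfam, including reverse transcriptase families, and keep those clearly favouring an RdRp. Then run known retroelement proteins through the same pipeline as negatives. Judge prevalence separately for each family from what survives.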